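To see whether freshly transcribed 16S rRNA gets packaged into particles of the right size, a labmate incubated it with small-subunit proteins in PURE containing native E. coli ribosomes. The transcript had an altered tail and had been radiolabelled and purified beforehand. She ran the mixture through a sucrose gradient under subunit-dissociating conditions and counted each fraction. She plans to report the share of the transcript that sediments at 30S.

Her plan is appropriate. Native ribosomes confuse assembly assays when the readout is translation, because they may read even a reporter designed for engineered subunits. That leak is inconsistent across labs, so check it yourself whenever you use such a reporter.

Her signal comes from a label carried only by the new RNA, so native translation cannot contribute. She should subtract counter background, divide the counts in the 30S peak by the total recovered, and report that fraction as planned. It measures sedimentation and makes no claim about activity.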